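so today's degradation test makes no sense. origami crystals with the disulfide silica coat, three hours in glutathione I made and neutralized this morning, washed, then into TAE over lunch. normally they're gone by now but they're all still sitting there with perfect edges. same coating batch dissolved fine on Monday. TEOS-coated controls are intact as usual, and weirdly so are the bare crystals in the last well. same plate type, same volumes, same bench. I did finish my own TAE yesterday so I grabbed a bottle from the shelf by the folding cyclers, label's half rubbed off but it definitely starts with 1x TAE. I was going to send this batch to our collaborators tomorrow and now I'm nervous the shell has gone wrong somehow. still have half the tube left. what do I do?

That borrowed bottle is very likely 1x TAE with magnesium, the usual folding buffer, which would explain why it lives by the cyclers. The giveaway is your bare crystals, since a faulty shell can't explain their survival. Plain TAE strips away the magnesium holding the crystals together, but in folding buffer the DNA lattice can keep perfect edges even after glutathione has broken down the coat. Your batch is probably fine, and you can check today using the same plate.

1. Make fresh 1x TAE from a clearly labeled, magnesium-free stock.
2. Photograph the wells, then gently exchange them into it three times, since leftover magnesium can easily exceed the 1 mM EDTA. If you have a duplicate well, leave it in the borrowed buffer for comparison.
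3. Wait your usual time. Meanwhile, ask the bottle's owner whether the label used to end in 12.5 mM magnesium.

If the bare and disulfide crystals disappear while the TEOS controls stay, send the batch tomorrow. If the bare ones still survive, exchange again and give them longer, because the test can't tell you about the shell until they dissolve.

Only if the bare crystals go and the disulfide ones stay would I suspect this morning's glutathione. Remake it, check that the pH matches Monday's, and repeat on a small aliquot, holding the shipment if that fails too. Otherwise, save the half tube for your collaborators, and write "magnesium-free TAE" in their protocol so they don't get the same scare.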